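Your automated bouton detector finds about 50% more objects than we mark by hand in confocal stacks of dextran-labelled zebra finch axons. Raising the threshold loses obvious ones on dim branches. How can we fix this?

The likeliest problem is an absolute intensity threshold, which accepts bright shaft while missing dim boutons. I'd keep detection permissive, then filter candidates by brightness relative to their own axon. Divide each background-subtracted peak by the median shaft intensity over roughly 5 µm either side, starting with a cutoff near two.

First overlay the detections on your manual marks and inspect about 50 extras, since their location tells you what to change.

- Hits along smooth, bright shafts need that local ratio, perhaps with a minimum width of 1.5 times the shaft.
- Multiple hits on one bouton need merging in 3D, starting at about 1 µm laterally and 2 µm axially.
- Specks away from axons call for light smoothing, a minimum volume and an axon mask.
- Hits at crossings or branch points should be flagged for review.
- Plausible small swellings may be real boutons missed by hand, so have a second person mark them blind.

Tune on a few stacks containing bright and dim branches, then measure precision and recall on stacks from other birds. Aim to match the agreement between two people. Avoid saturated images, which distort the ratio. If performance remains poor, let the detector propose candidates and accept or reject them manually, blind to group.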